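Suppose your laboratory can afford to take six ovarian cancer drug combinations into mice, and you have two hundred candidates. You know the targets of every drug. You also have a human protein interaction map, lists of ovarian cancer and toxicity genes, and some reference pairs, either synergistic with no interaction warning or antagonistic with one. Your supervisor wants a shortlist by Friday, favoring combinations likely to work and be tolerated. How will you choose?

Many of you would begin by discarding whatever lies near the toxicity genes. You could lose your best candidates that way. On raw shortest-path separation, the synergistic, unflagged pairs are usually the closer ones, both to toxicity genes and to cancer genes. Perhaps they have more targets, or better connected ones, but that has not been established.

Your shortlist needs a measure that can pull those two signals apart. So picture a walker who starts at a pair's pooled targets, follows STRING edges scoring above 400, and returns to the targets half the time. We write p ← 0.5Wp + 0.5p₀, where W is the normalized adjacency matrix and p₀ weights all targets equally. Iterate to convergence.

Now set the targets aside and plot the other genes in descending probability. Draw a line from the first point to the last, find the point farthest from it, and keep the genes ranked above that elbow. Run positive-tailed, preranked enrichment on them, using separate disease and toxicity sets of 5–500 genes, and record the normalized scores.

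Next, compare your reference groups with rank-sum tests, in both directions. You expect the synergistic pairs to favor disease genes, and the adverse pairs to favor general toxicity and liver injury genes. Cardiotoxicity and neurotoxicity can remain upside down, so look at what those sets share with the disease sets.

Inside training folds, keep the sets that differ the expected way and tune their cutoffs for balanced accuracy. A disease set votes +1 above its cutoff and −1 below. A toxicity set votes oppositely. Average each category, average the two results, and draw your six from the positive scorers.

Before Friday, check specificity on held-out ovarian pairs. Roughly half of new adverse pairs may pass, and in a given cancer it can be far worse. Your reference labels also mix synergy with safety, so those mice still need full toxicity monitoring.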